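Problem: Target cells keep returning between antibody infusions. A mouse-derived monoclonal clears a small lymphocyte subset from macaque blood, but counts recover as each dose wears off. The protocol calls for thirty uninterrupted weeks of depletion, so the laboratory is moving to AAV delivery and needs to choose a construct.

Most people would first graft the binding loops onto rhesus frameworks, expecting the rejection seen with vectored HIV antibodies. Those antibodies are exceptionally mutated and may be poor guides, and grafting can sacrifice affinity. Intact mouse variable domains can last this long. Put them on rhesus IgG1-LS, add three miR-142 target sites, and give seronegative animals intramuscular AAV9 at 3 × 10^12 genome copies/kg without immunosuppressants. Start small, since generality is unproven. Escalate only when growing anti-drug responses coincide with plunging antibody levels and rebounding cells.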